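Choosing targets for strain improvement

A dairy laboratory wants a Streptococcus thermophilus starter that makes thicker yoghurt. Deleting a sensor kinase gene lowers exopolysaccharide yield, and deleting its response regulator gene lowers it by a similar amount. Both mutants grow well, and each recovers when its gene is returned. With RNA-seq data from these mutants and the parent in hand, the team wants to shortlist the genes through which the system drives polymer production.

The shortlist depends on whether production needs the system, and that takes a strain lacking both genes. Each existing mutant keeps one partner. A lone kinase may phosphorylate other regulators, while a lone regulator may collect phosphate from other donors with no kinase to switch it off. Either could lower yield and disturb transcription. Complementation reunites the pair, so rescue is expected under this explanation too.

Make an unmarked, in-frame double deletion, and complement it with both genes at near-native expression. Measure yield in all strains together, with empty vector in those not complemented. If the double has a defect that the pair rescues, normal production requires the system. If the confidence interval for its difference from the parent excludes a meaningful loss, the system is dispensable in that medium, and the shortlist loses its rationale.

Draw any candidates from RNA-seq of the double against the parent, setting aside changes confined to the singles as possible side effects. How often singles mislead is unknown, so check before investing in their shared genes.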